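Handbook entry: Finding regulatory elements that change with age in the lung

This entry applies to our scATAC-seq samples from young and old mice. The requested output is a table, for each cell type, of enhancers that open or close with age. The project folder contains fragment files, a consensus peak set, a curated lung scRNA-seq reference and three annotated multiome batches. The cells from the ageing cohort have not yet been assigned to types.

Assign types from gene activity first, and return to peaks for the enhancer tests. Mislabelled cells can dilute a real age effect or make a shift in composition look like regulation.

1. Count fragments over gene bodies plus 2 kb upstream in the multiome and cohort, with identical coordinates and normalization. This is the key choice. The multiome permits transfer on peaks, but most peaks are empty in any given cell, and the noise removed by aggregation appears to outweigh the enhancer detail lost.
2. Encode the K reference types in Y, using +1 for membership and −1 otherwise. Fit Y ≈ X_ref B by partial least squares (PLS) on normalized RNA to learn their expression patterns. Begin with K components and tune by cross-validation.
3. Rescale X_bridge B, where X_bridge is multiome RNA, to obtain S. Leave S continuous so that ambiguous cells remain ambiguous.
4. Fit S ≈ Z_bridge C by PLS, where Z is gene activity. The paired cells teach the model how accessibility relates to identity.
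5. Rescale Z_query C for the cohort and assign the highest-scoring type. If you cluster the scores, zero the negatives first, since this tends to improve the groups.
6. Validate before testing enhancers, because the evidence for this default is limited, particularly for fine subtypes. Harmonize the label sets, rotate the three batches as the bridge, and predict the other two from ATAC alone. Choose between genes and peaks, and among normalizations, by balanced error, the mean of the per-type error rates.
7. Sum raw peak counts by mouse and assigned type, then test old against young with mice as replicates. Peaks are essential at this stage because gene totals cannot resolve individual elements.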